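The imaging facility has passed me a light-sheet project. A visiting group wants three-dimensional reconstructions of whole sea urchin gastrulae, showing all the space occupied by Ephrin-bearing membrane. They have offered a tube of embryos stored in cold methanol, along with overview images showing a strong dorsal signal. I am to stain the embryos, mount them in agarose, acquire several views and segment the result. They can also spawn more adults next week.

I need next week's embryos. The map should include cytonemes, the fine basal extensions that hold most Ephrin signal and run up to 15 µm into the blastocoel. Methanol will already have destroyed them, and everyday formaldehyde would do the same. I would reconstruct a persuasive dorsal shell with most of the signal missing, however many views I collected.

I will ask for live gastrulae and use PEM to support the cytoskeleton while they fix. My first mixture will be 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8, with 4% formaldehyde added fresh. I must pipette away the seawater so its calcium does not exhaust the EGTA. Then the embryos get at least 20 volumes for 20 minutes at room temperature, followed by gentle PBS washes, blocking and staining.

That recipe is generic, so I will inspect a phalloidin-stained aliquot by confocal. I will also check that the light sheet detects those same threads and that segmentation keeps them. Only then will I reconstruct the full set.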